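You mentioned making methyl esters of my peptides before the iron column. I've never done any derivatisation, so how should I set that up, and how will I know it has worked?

Use anhydrous methanolic HCl, which esterifies Asp, Glu and the C-terminus so that they compete less with phosphate for the iron. Water is the main cause of failure, so desalt and dry your peptides thoroughly first, then dry twice more from methanol. For HLA peptides, consider desalting on a hydrophilic interaction (HILIC) tip, since C18 can lose polar peptides and carry over detergent.

- In a fume hood, wearing goggles and gloves, add 270 µL acetyl chloride dropwise to 1 mL ice-cold anhydrous methanol in dry glass, giving about 3 M HCl. It spits and releases HCl, so never reverse the order. Let it stand for five minutes and use it fresh.
- Add 80 to 100 µL to a small sample, or 500 µL for several hundred micrograms. Cap and leave for 15 minutes at room temperature. Longer reactions increase side products, so extend towards an hour only if conversion stays incomplete, as it may with large digests.
- Dry completely, using an acid-resistant evaporator or nitrogen in the hood, then repeat the reaction once and dry again.
- Redissolve in equal parts methanol, acetonitrile and 0.01% acetic acid, and load promptly. Avoid basic conditions, which hydrolyse the esters.

Practise on a casein digest, comparing LC-MS before and after. Each carboxyl gains 14.016 Da, so a peptide with two acidic residues gains 42.047 Da. Aim for over 90% in the fully converted form. A ladder of lighter peaks 14 Da apart means you need drier reagents and another round, while gains of 15.000 Da on Asn or Gln mean you should shorten the reaction.

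Search with the esters variable to check conversion, then fixed for real samples, remembering the peptide C-terminus.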